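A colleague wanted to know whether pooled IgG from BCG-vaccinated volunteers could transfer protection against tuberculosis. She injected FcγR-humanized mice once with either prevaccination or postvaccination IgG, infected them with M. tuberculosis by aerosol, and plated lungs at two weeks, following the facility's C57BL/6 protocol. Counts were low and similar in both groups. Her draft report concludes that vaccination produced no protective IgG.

Borrowing the wild-type harvest date is common, but it may have hidden an effect. Even untreated, these humanized mice can have lower lung burdens at two weeks, catching up by four, so her comparison had little room to show a reduction. She should repeat it with a harvest near day 21 and a second IgG dose on day 10. That still precedes the anti-human response expected at four to five weeks. Evidence for this timing is limited, so she should confirm that control counts sit well above the detection limit.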